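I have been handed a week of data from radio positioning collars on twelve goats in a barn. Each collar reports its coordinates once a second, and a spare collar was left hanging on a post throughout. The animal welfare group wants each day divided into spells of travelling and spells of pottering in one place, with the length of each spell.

A hidden Markov model suits this, but one head toss or stray position could count as overwhelming evidence under Gaussian emissions, creating a false spell. Taking logarithms may not tame such readings. I need Student's t emissions.

My features x will be asinh(value/noise) of speed and acceleration, with noise measured from the spare collar. Headings mean little in a standing goat, so I will simply flag reversals (r = 1) when v₁·v₂ < 0. Acceleration is |v₂−v₁|/Δt, with a plus sign at reversals.

Each state's likelihood is proportional to pʳ(1−p)¹⁻ʳ|S|^(−1/2)(1+q/5)^(−3.5). Here p is its reversal probability, q = (x−μ)ᵀS⁻¹(x−μ), μ is its mean, and S is 0.6 times the covariance.

I will fit one state, split it by speed, and iterate forward-backward with posterior-weighted moments. Pooling the covariance and fixing the switching probability at Δt/τ limits any reading's influence. I will try τ = 86,400 s and 300 s, releasing both constraints for one final pass.

The evidence comes from one worm tracker, so I should check here that refitting time-shuffled features nearly abolishes switching.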